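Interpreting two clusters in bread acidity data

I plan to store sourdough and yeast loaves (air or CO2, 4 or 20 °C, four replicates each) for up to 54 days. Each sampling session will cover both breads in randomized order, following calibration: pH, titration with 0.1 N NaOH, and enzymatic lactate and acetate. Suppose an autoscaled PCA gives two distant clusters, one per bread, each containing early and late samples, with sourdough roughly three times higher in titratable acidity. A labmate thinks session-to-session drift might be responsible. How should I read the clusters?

If the clusters were wrongly attributed to bread type despite good calibrations, the fault would have to lie in something calibration does not check. Session drift is a fair candidate. The NaOH can absorb CO2 over 54 days without affecting the pH buffer readings, enzyme reagents can age, and autoscaling gives even small shifts in a quiet variable considerable weight.

For drift to create these clusters, however, it would have to track bread type. Both breads are measured in every session in randomized order, so a session error reaches both, and drift within a session favours neither. Session-driven clusters would each contain both breads from particular dates, whereas these each contain one bread from early and late dates. The size is also wrong. Titrant and assay drift would typically be a few percent, perhaps roughly ten percent with neglected reagents, against a threefold difference in titratable acidity that is visible without any PCA.

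The step that shared sessions protect less well is the interpretation of the axes. Titratable acidity, pH, lactate and acetate largely describe the same acidification, so they will load together and make the first component dominant. This emphasizes the separation and can make storage effects look negligible, but it cannot invent the raw difference. Lactic acid bacteria produce lactate and acetate in sourdough, and a threefold higher acidity than in yeast bread is chemically ordinary.

The clusters should therefore be read as a real difference in acidity between the two breads that persists through storage, and session drift is not a credible explanation. The loadings should show sourdough associated with higher titratable acidity, lactate and acetate, and with lower pH. Effects of time, temperature and atmosphere are best examined within each bread, where drift could matter for small trends over time without threatening the main separation.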